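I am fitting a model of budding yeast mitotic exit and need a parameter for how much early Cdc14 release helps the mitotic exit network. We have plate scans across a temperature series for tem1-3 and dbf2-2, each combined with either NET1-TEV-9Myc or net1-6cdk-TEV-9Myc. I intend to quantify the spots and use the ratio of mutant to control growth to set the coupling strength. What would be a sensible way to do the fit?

Hold the fit until you have untagged strains, because these ratios could give your parameter the wrong sign. Tagged net1-6cdk reportedly aggravates dbf2-2, yet without the tag it suppresses both dbf2-2 and tem1-3. Dividing by the tagged control cannot cancel an effect that appears only on the mutant protein.

1. Amplify the substitutions from your strain, leaving the tag behind. Insert a counterselectable cassette at NET1 in a wild-type diploid and replace it with that fragment.
2. Sequence the entire gene to confirm all six sites and the native stop, then recover haploids.
3. Repeat both crosses, germinating at 23°C. Spot tenfold dilutions of independent doubles and single-mutant siblings on both sides of each growth limit.
4. Include wild-type and mutant NET1, each with and without the tag. The reversal concerns one allele and is partly unpublished, so check it in your background.

Use the untagged data for the model, and take rates from synchronized cells, since spots do not measure exit timing. Suppression alone would not justify an inhibitory coupling, because the substitutions may have other effects.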